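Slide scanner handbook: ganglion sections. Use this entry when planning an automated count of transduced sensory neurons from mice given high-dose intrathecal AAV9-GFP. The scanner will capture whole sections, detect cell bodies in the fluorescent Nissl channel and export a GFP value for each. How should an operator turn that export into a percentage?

1. Keep Nissl detection, but regard its percentage as possibly low, because some intensely green neurons in these ganglia lack the stain.
2. Inspect unsaturated scans of the brightest ganglia, since the export omits undetected cells. Add green, Nissl-negative neurons with visible nuclei to numerator and denominator.
3. If your conclusion holds, keep the export. Otherwise, try searching every scan and report both values, as this unvalidated correction could overestimate.
4. Score hematoxylin and eosin sections blind for infiltrates and nodules, because satellite cells replace some neurons. With lesions, report per surviving neuron.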